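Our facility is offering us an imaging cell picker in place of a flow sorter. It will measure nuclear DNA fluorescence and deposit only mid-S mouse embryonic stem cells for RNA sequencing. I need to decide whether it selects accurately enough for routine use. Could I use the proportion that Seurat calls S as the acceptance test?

That test could reject a good instrument. Seurat labels most DNA-verified S-phase CBMS1 mouse stem cells G1 when they are scored alone, with its few S and G2/M calls marking early and late S.

Your picker's output may score differently, so save each cell's DNA fluorescence and compare it with the label. Frequent G1 calls among clearly mid-S cells mean the scoring problem affects you too. Your first remedy to try is then assigning phase from recorded DNA. Base acceptance of the picker on DNA measurements.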